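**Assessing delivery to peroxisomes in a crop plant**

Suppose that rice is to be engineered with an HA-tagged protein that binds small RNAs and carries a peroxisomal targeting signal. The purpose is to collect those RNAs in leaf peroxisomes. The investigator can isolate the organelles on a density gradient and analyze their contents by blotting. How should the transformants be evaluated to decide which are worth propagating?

Test for the RNA cargo, in plants with and without the targeting signal, before rejecting any transformant for a weak protein band. In Arabidopsis, HA-tagged small RNA binders can accomplish delivery while remaining almost undetectable in purified peroxisomes, despite abundant protein in total extract. Whether rice behaves this way has to be checked, but a protein blot alone risks losing useful plants.

Begin by confirming expression of both fusions and selecting a known cargo present in total RNA from both lines. Isolate their peroxisomes in parallel, using a procedure suited to rice, and verify comparable amounts of a resident marker such as hydroxypyruvate reductase. Then probe the two fractions for the cargo. The line lacking the signal reveals how much RNA accompanies the organelles without targeting.

Immunoblot the fusion at a higher load than the marker, established with a loading series. A clear band confined to the targeted line is good evidence by itself.

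Where neither protein nor RNA is found, import remains unproven. Where the RNA appears only with the signal, propagate the line.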